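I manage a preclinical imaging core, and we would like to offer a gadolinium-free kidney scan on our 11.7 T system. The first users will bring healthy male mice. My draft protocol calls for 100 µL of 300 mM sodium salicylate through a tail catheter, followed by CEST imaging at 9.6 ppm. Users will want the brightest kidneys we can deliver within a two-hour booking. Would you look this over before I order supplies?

The detail that stands out is the sodium salicylate. With exactly your animals, field and molar dose, aspirin DL-lysine produces around three times as much renal contrast. It is easily overlooked because aspirin has no CEST signal until it turns into salicylate. That conversion will cost you no booking time, since either injection peaks after 30–40 minutes.

Make a fresh 300 mM solution, record baseline images, and deliver 100 µL through the catheter. Alternate between +9.6 and −9.6 ppm for about 70 minutes, with a 3-second, 6 µT saturation per image. Give users the baseline-subtracted asymmetry, smoothed over roughly 20 images. Accept a run when the kidneys rise clearly and peak on schedule while muscle remains level.

Write toxicity monitoring into the protocol, because this is about 240 mg/kg of aspirin and how well mice tolerate it remains open. Anyone wanting another organ or dose should first compare it with equimolar sodium salicylate, with and without DL-lysine, as the gain may not transfer. For the standard kidney service, order aspirin DL-lysine.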